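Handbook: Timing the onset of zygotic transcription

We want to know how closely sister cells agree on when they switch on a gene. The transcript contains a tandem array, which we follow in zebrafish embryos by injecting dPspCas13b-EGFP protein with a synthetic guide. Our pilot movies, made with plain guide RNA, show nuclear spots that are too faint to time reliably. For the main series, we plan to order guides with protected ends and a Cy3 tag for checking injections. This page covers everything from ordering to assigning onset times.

A faint spot is detected late, so onset times depend on labeling quality. The decision that matters most is which end of the guide carries the chemistry.

1. **Find the free spacer end.** PspCas13b guides run 5′-spacer-repeat-3′, so modify the 5′ end. RfxCas13d has the reverse layout and takes modifications at the 3′ end.

2. **Order 5′-Cy3-spacer-repeat-3′-OH, and write "repeat unmodified" on the form.** Do not copy the Cas9 habit of treating both ends. The protein must recognize the direct repeat, and Cy3 there can abolish labeling. On the spacer end, Cy3 alone improves contrast over plain RNA. You may add 2′-O-methyl phosphorothioate (MS) to the first three nucleotides.

3. **Request an ordinary support and HPLC purification.** A dye-bearing support would label the repeat. Cy3 goes on as the last phosphoramidite, followed by mild deprotection, or as an NHS ester on a 5′ amino linker.

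4. **Preassemble 5.6 µM protein with 8.4 µM guide.** Inject about 1 nL at the one-cell stage.

5. **Titrate for signal-to-noise.** A third as much guide may suffice, and extra dPspCas13b raises background.

6. **Pilot beside unmodified and non-targeting guides.** Confirm spots by single-molecule FISH, because Cy3 fluorescence only proves delivery.

7. **Score nuclear puncta in the EGFP channel.** Exclude the larger nucleolar aggregates and ignore cytoplasmic Cy3 spots, which can be nonspecific.

8. **Assign onset times.** Set a detection threshold from the non-targeting embryos, record when each cell first stays above it, and compare sisters. Use one guide design throughout so that sensitivity stays comparable.

The evidence against repeat modification is narrow and concerns Cy3 on PspCas13b. Disturbed folding or recognition is only the likely explanation. MS alone might be tolerated there, which you could test in step 6, but imaging through gastrulation does not require it.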